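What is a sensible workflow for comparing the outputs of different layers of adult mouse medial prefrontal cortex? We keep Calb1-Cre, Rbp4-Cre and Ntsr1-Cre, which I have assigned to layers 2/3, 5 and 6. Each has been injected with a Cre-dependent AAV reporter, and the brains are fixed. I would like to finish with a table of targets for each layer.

Head your columns with line names until you have verified the layers, since assignments from primary cortex can fail prefrontally.

Ntsr1-Cre is the biggest risk. Depending on the lab, it labels either a modest number of layer 5a neurons projecting heavily to accumbens, with none in layer 6 (GN220), or chiefly layer 6 corticothalamic neurons plus occasional layer 5 cells (a line listed as GN209). The evidence is thin and a founder effect is untested, so establish your own pattern. Expect Rbp4-Cre to include some layer 2/3 cells and Calb1-Cre to stay mostly in layer 2/3.

1. Confirm each line from colony records.
2. Counterstain with calbindin for layer 2/3, Ctip2 for layers 5b and 6, and FoxP2 for layer 6. The gap between the first two is layer 5a.
3. Immunostain the reporter and survey every 300 micrometers, including accumbens and thalamus.
4. Count labeled neurons, because sparse labeling can leave the thalamus empty.
5. Compare axon length per imaged volume as ratios within animals.
6. Verify key targets by retrograde tracing.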